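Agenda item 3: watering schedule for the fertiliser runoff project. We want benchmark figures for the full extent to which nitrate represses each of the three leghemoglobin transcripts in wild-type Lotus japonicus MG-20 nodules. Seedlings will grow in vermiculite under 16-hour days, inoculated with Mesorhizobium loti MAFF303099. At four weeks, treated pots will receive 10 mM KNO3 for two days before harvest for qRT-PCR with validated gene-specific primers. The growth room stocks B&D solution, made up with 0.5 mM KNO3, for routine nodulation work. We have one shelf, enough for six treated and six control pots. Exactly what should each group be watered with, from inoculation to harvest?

The quantity required is the ratio of each transcript in nitrate-treated nodules to its unrepressed level. Anything that lowers expression in the controls will shrink that ratio's departure from one, so the background solution matters as much as the treatment.

The stock B&D supplies minerals, but also 0.5 mM of the repressor under study. That concentration permits good nodulation, which does not establish that leghemoglobin transcription is unaffected. Plants may deplete it between waterings, yet it would be renewed for four weeks, and the three genes need not be equally sensitive. Partial repression of the baseline is therefore a risk that these twelve pots could not reveal. Omitting nitrate costs some early growth, but MAFF303099 fixes effectively with MG-20 and should be supporting the plants well before harvest. Ammonium would merely substitute another nitrogen signal. Both groups need the same history so that their nodules are comparable when treatment begins.

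The KNO3 also brings 10 mM potassium and about 20 mOsm of solute. Equimolar KCl matches both. It introduces chloride, but two days at this concentration is a mild exposure, whereas potassium sulphate could not match potassium and osmolarity together.

Vermiculite exchanges cations but binds little nitrate. It does hold water that would dilute the dose, so the solutions should be applied until they drain freely. The inoculum carries a little nitrogen from its culture medium, but this single, shared addition should be consumed long before week four.

Make up nitrogen-free B&D and water all twelve pots with it from inoculation, because the stock risks understating repression. For the final two days, give six pots this solution plus 10 mM KNO3 and six this solution plus 10 mM KCl, watering daily to free drainage in separate trays, then harvest together. This can confidently be expected to capture the full two-day response.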